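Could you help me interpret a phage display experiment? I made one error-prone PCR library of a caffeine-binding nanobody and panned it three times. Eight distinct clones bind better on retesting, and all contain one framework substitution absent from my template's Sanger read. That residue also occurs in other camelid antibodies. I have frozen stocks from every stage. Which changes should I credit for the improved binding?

The customary reading credits whichever change recurs most, but that assumes it was rare before panning. A template subpopulation too small for Sanger to see can dominate after library construction, acquiring different secondary mutations along the way. Neither your clones' diversity nor the match to other antibodies excludes this.

1. Plate the unpanned stock with selection only for the phagemid, and sequence four colonies chosen blindly. This matters most.
2. Align them with the eight binders, including synonymous changes, which can reveal shared descent.
3. If the framework substitution appears in both sets, regard it as likely background. At 90% of the input, a neutral change would occupy all eight binders with probability 0.9^8, about 43%.
4. If it is missing from the four, read more input clones before calling it enriched.
5. Build it and the other candidates as single mutants of a colony-purified, sequenced parent, and measure binding against that parent using fresh preparations. Retest unsuccessful candidates together with the framework change, in case they depend on it.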